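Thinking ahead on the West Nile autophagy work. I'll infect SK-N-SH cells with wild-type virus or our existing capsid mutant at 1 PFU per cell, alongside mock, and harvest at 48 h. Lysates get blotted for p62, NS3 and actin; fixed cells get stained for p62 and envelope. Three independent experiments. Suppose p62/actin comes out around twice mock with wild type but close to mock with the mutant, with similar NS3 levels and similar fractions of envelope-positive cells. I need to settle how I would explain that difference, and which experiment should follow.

Let's write p62 abundance as synthesis divided by the clearance rate constant, so either doubling synthesis or halving clearance eventually doubles it. Taking a rough half-life of 10 hours, and about 24 to 36 hours of substantial viral protein expression, we would reach twofold with clearance reduced by roughly 60 to 80%. At 1 PFU per cell, nominally 63% of cells are infected initially, with spread raising that by harvest. Uninfected cells dilute the effect, but similarly for both viruses. Impaired clearance therefore fits the time available.

Could transcription do it instead? Oxidative and ER stress can induce the p62 gene, and we would need only a sustained rise of roughly two- to threefold, which is biologically feasible. However, the mutant gives similar NS3 and infects a similar fraction of cells, so it should impose much the same replication stress, yet its p62 stays at mock levels. General infection-driven induction is thus a poor explanation. We would need induction specific to wild-type capsid, which is less likely but cheap to check.

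We also need to consider whether p62 has moved into insoluble aggregates, which a mild lysis would discard. That would tend to understate accumulation with wild type. For it to create our difference, the mutant would have to hide about half its p62 in the pellet, and the staining should reveal that as prominent bodies.

Our working explanation is that wild-type capsid reduces autophagic clearance of p62 and the mutant has lost that activity. Next we should measure flux in all three groups, adding bafilomycin A1 or vehicle for the final four to six hours and reading LC3-II and LC3 puncta, with p62 mRNA measured in parallel. LC3 is the better readout here, because six hours of blockade would raise p62 by only roughly 40%. A smaller LC3 increment with a low or normal baseline would indicate reduced formation, while a high baseline with little increment would indicate blocked degradation. Normal flux with doubled mRNA would send us to synthesis instead.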